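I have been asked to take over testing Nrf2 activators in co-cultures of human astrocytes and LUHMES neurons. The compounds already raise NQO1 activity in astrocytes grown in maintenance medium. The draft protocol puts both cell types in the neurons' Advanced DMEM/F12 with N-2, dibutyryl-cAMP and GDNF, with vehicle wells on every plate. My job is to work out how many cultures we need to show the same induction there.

I cannot borrow the effect size from maintenance medium. Advanced DMEM/F12-based medium can itself push astrocytic Nrf2 to an apparent ceiling, so I should expect Keap1-directed compounds to give about 1-fold over vehicle in this protocol. The vehicle wells would rise too, hiding the cause, and no number of cultures would recover the response.

First I will plate astrocytes alone at co-culture density in maintenance medium, our neuronal medium and Neurobasal/B-27, matching the planned exposure. Each gets vehicle or 10 nM CDDO-Me for about 30 hours. From NQO1 readings in the linear range, I need two ratios: each medium's vehicle over maintenance vehicle, and treated over vehicle within each medium.

If the first is high and the second near 1, I will check Nrf2 dependence with siRNA against a non-targeting control and replace the base. Dropping cAMP or GDNF is a poor bet, since the rise occurs without them.

Support for Neurobasal/B-27 is limited to astrocytes alone. I will therefore confirm neuronal differentiation and induction in a pilot co-culture, and calculate replicates from that.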